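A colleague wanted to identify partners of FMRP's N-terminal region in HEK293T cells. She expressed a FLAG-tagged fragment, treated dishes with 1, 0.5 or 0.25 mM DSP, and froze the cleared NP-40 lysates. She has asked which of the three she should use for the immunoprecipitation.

All three doses may be far too high. DSP probably ties this bait into networks that pellet during clearing, and twofold dilutions barely approach the roughly hundredfold reduction it can need. She should restart near 10 µM for 30 minutes at room temperature, testing 0.5–100 µM alongside untreated cells. She should then blot equal cell equivalents of reduced pellet and supernatant for the fragment and endogenous FMRP, keeping the highest dose before either shifts toward the pellet. Evidence for this window is limited, so her own blot should decide.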